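Was the form that we detect present before we looked?

Biochemists detect extra sulfur on proteins by attaching a bulky label that slows them in a gel. Yet a protein consisting wholly of linked pairs can emerge as labelled single subunits, probably because labelling breaks a delicate sulfur bridge.

When PCR copies long and short versions of one transcript, strands of unequal length pair up, leaving a loop. These hybrids can run as extra bands resembling new transcripts. The chemistry differs, but each procedure generates what it appears to discover.

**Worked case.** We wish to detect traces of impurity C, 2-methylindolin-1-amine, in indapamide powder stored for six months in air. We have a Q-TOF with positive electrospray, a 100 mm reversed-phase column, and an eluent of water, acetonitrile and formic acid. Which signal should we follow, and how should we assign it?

Like the sulfur bridge, this amine may not survive being examined. It oxidises readily, and electrospray may alter it as labelling alters the protein. Following only the intact ion risks missing it, while its altered form, like the extra PCR bands, could be reported as another substance.

The particular change must be learned by measurement. Sparse evidence indicates that [M+H−2H]⁺ dominates, so begin with m/z 147.0917, supported by the weak [M+H]⁺ at 149.1073. Extract each within ±0.003 Da and compare signal-to-noise in spiked matrix.

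Stored powder might also contain 2-methylindol-1-amine, whose protonated ion has the same formula as our primary ion. No mass resolution can separate them. Run fresh standards of both, and assign impurity C only at its own retention time.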